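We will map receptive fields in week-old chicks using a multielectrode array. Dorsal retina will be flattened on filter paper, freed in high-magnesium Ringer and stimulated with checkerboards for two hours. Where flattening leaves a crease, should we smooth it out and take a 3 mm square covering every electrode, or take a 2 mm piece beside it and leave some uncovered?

Comment: Both options stress living tissue just before measurement, and cells can react so quickly that we record the reaction as normal. Astrocytes, a type of brain cell, can change their calcium signals within minutes of a wash into serum-free saline.

Here the provocation is mechanical. In chick retina, folds and especially corners are suspected starting points for spreading depression, a wave that suppresses light responses throughout the piece. Covering more electrodes could therefore yield fewer receptive fields. Take the smaller piece, and attend to its shape.

1. Select retina that has never folded, excluding smoothed creases.
2. Cut about 2 mm across and round every corner before transfer.
3. Sketch the orientation, without notching the edge.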